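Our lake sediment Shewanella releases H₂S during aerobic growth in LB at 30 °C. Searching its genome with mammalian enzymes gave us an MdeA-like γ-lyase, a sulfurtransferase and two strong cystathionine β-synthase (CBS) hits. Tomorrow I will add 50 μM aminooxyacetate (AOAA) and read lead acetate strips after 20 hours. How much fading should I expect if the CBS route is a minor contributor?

Strip staining arises from the sulfide left after cells have both made and consumed it. Your CBS hits are probably the sulfide-consuming cysteine synthases CysK and CysM, whose pyridoxal phosphate cofactor AOAA also attacks. With MdeA still producing, expect darkening, even at 50 μM in LB.

Check the annotations, then compare treated and untreated wild type, ΔcysK and complemented cultures. Keep control strips pale and normalize to density. Matching rises from drug and deletion indicate a sink. CysK inhibition is inferred from one species, so check that AOAA adds little in the mutant.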